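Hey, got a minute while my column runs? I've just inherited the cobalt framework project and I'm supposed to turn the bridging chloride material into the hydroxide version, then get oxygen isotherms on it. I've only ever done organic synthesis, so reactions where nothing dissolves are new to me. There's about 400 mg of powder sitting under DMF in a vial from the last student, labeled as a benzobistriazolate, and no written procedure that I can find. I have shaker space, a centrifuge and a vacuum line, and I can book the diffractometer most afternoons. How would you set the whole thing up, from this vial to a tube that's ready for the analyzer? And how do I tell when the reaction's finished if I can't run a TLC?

I'd soak it in aqueous ammonia and follow the loss of chloride in place of TLC. KOH also works, but can form Co(OH)2, which lowers uptake per gram. Ammonia keeps the hydroxide concentration low, so it should strip less cobalt. Results vary between labs, so try 30 to 50 mg first and check its purity.

- Take a powder pattern and IR of the parent, and compare the pattern with simulated ones to confirm it's Co2Cl2(bbta). Keep 100 mg in reserve.

- Wash out the DMF with methanol three times and desolvate under vacuum, since base hydrolyzes DMF to formate. Work in one polypropylene centrifuge bottle, spinning and decanting to limit losses.

- Add 1 M aqueous ammonia, 100 mL per 100 mg, cap and shake at room temperature, since stir bars grind the crystals. Do three 24 hour soaks, each in fresh solution.

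- Soak in water for three days, changing it daily and continuing until neutral, then rinse with methanol. The powder should be yellow-orange.

- Dry on the vacuum line and load 80 to 100 mg into a tared analyzer tube under nitrogen. Evacuate at room temperature, then ramp slowly to 160 °C and hold for 12 hours, checking that outgassing settles. Backfill with nitrogen and reweigh.

For monitoring, acidify a little of each spent solution with nitric acid, then add silver nitrate, running your ammonia as a blank. Always acidify first, since ammonia dissolves silver chloride and can form explosive silver residues. When fresh soaks stop giving extra cloudiness, check the washed solid by EDS or XRF. You're finished when chlorine is near background. A sharp IR band around 3650 cm⁻¹ in the dried solid supports this.

The two forms look similar by diffraction, so use it to confirm the framework survived and to look for Co(OH)2 near 19°, 32.5° and 38° 2θ (Cu Kα). Cobalt fluorescence can hide weak peaks, so also compare CHN analysis of the activated solid with the calculated 23.25% C, 1.30% H and 27.11% N. Low carbon and nitrogen suggest inorganic impurity or water.

If the peaks broaden or the powder turns black, dilute the base and use degassed solutions under nitrogen, since cobalt(II) can oxidize in base. If exchange stalls, add another soak.

Measure a nitrogen isotherm first to confirm porosity, because oxygen may bind partly irreversibly, and check that the analyzer's pump is suitable for oxygen.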